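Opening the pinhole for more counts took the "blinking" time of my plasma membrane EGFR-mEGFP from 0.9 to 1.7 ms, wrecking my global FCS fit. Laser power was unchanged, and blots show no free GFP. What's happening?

Your "blinking" time is very likely tracking diffusion. Opening the pinhole enlarges the detection volume, so transit times lengthen, whereas a true chemical relaxation time should barely change. Around a millisecond is also slow for EGFP's usual protonation flicker, which takes tens to hundreds of microseconds.

My first suspect is intact receptor on intracellular membranes, which needs no free GFP. The focus is about 2 µm deep and the membrane only about 10 nm thick, so you also record from inside the cell. The carriers may be transport vesicles, though that is uncertain. A cleaved receptor tail would run above free GFP, so check the whole lane with anti-GFP, ideally in separate cytosol and membrane fractions. Autofluorescence can contribute at low expression too.

Light-driven dark states are less likely. Their rates depend on local intensity, and a wider pinhole admits more of the dim beam edge, where switching is slower, even at unchanged power. The fit may also be letting the blinking term absorb some surface diffusion, because the detection profile becomes less Gaussian as the pinhole opens.

To separate these, shift the focus toward the cytoplasm, with untransfected cells as a control. An intracellular pool raises the fast fraction while both diffusion times stay about the same. Then fix the pinhole and measure at half and twice your usual power. Light-driven blinking speeds up with power, while fast diffusion should change little. If neither test is positive, look for structured residuals and strong covariance between the fitted times.

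For the global fit, stop sharing that time across pinhole settings, and calibrate the waist and axial ratio for each. Fit slow 2D plus fast 3D diffusion, with the sum multiplied by a blinking term started at 5 to 10 µs and kept well below the fast time. Link diffusion coefficients instead of times, let the fast fraction vary, and judge by weighted residuals, since R² can favor the wrong model. If the tests point to photophysics instead, share that time only between matching pinhole and power settings.

For new data, I'd return to about one Airy unit and record longer. FCS precision depends on counts per molecule, and opening further mostly adds molecules and background.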